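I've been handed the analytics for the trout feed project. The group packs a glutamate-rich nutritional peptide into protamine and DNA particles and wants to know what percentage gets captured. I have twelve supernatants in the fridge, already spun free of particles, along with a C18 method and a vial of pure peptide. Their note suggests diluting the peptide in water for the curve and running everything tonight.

The supernatants contain leftover protamine, but my standards would have none. That is when an acidic peptide can linger in the HPLC until the next injection, flattening my curve and making capture look poor. I can't count on more acetonitrile to shift it.

So I'll mix 190 µL of each standard and supernatant with 10 µL of 1.5 mg/mL protamine, watching for cloudiness or overlapping peaks. That adds 75 µg/mL, a level borrowed from just one other peptide. I'll therefore run a protamine-only blank after my highest spiked standard and add more protamine throughout if peptide shows up.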